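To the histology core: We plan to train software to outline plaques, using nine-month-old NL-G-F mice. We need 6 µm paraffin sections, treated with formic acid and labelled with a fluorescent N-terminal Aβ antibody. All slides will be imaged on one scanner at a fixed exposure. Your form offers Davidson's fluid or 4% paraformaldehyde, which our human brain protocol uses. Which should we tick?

Inconsistent imaging is the usual worry with training sets, but one scanner at one exposure takes care of that. What concerns us is that you want a structure's outline, and will record it only after a harsh treatment meant to expose it. Whatever is held loosely at that stage may shift or wash away, and the resulting edge then belongs partly to the preparation. Success in another species doesn't show that yours is held firmly enough.

Here the treatment is formic acid. Mouse plaques form quickly, and paraformaldehyde may fix them too weakly to withstand it, although that explanation is unproven. Your software would learn hazy borders as the normal shape of a plaque, and might reproduce them very consistently.

Tick Davidson's. In this line, paraformaldehyde followed by formic acid makes N-terminal Aβ staining look diffuse, even though human plaques tolerate similar handling, whereas Davidson's gives solid plaques. We mix 37% formaldehyde, 95% ethanol, glacial acetic acid and water at 2:3:1:3. Perfuse with PBS and immerse each brain immediately in about twenty volumes for one day. We will give the dewaxed sections four minutes in 98% formic acid. For a few mice, send one hemisphere in paraformaldehyde, so that you can compare edges at identical settings before anyone labels a plaque "diffuse" in the training set.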